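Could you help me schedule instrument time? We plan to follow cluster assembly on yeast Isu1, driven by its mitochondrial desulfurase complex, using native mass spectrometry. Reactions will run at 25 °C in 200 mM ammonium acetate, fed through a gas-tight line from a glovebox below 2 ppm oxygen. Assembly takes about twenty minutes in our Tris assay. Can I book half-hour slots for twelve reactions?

Most people would worry about oxygen, but your glovebox and sealed line take care of that.

What concerns me is that your timetable assumes that the bulk solute makes no difference. Anything so much more abundant than the reactants can turn a marginal interaction into a substantial one. Sorbitol, added around isolated lymph vessels just to set osmolarity, slows their beating, possibly because they metabolise it.

Your bulk solute is acetate, which inhibits the corresponding bacterial reaction, assembly on IscU by IscS, for reasons that remain unproven. I can only suspect the same in yeast. If it holds, your slots will end before the reactions do, and you could mistake twelve unfinished curves for poor cluster yields.

Before booking, try 200 mM ammonium formate at pH 8.0, which is the working choice for the bacterial proteins. Even there it gives slower assembly than Tris/NaCl, so don't assume twenty minutes for it either. Follow your reaction anaerobically at 456 nm or by circular dichroism in acetate, formate and your Tris buffer, at matched pH and protein concentrations. The initial slopes should show which volatile buffer preserves more activity. Choose that one, and size your slots from its full optical time course, allowing for infusion dead time.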